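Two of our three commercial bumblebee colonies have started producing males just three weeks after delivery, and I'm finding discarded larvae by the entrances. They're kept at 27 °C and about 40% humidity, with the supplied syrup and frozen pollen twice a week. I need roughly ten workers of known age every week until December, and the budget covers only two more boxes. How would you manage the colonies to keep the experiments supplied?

Keep harvesting workers from all three colonies now, and stagger the two new boxes. Males and ejected larvae most likely mean the colonies arrived fairly mature and have reached their reproductive phase, which you can't reverse. Any remaining worker brood should emerge within two or three weeks.

Pollen shortage also causes larval ejection, so give about 5 to 10 g every day or two, adjusted so a little remains, and check the syrup wicks. If ejection stops within a week, food was contributing. Your temperature is fine, but raise humidity to 50 to 60%. Check that both queens are alive, and isolate any colony with discoloured larvae dying inside the comb.

Collect the pale, newly emerged workers daily under red light, marking about 15 a week by date to cover losses. Return them to their nest, or keep them in small groups with syrup and pollen, but be consistent. If callows are hard to catch, incubate some cocoons at 30 °C and 60% humidity.

Budget on four to six useful weeks per box. Order the first when weekly emergence falls towards 15, and time the second for about six weeks before your last experiment, asking explicitly for young colonies. If that leaves a gap, test extra bees during productive weeks, and record colony identity so you can account for it in the analysis.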